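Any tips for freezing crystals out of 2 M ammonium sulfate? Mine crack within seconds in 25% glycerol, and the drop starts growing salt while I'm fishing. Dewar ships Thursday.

Try a salt cryoprotectant, with sodium malonate as my first choice. The cracking is probably osmotic shock, or a loss of precipitant if you made the glycerol solution by diluting reservoir. The salt crystals come from evaporation.

Test these in order, starting with your worst crystals:

1. Use sodium malonate at your crystallisation pH. Transfer into about 2 M, then 3 to 3.4 M, for 10 to 30 seconds each, and plunge. Include any ligand in both solutions.
2. Try lithium sulfate at about 2 M in your usual buffer. It keeps the crystals in sulfate, so it is the better choice if sulfate holds the lattice together.
3. Use Paratone-N or a perfluoropolyether oil if every soak causes cracking. Cover the drop, draw the crystal into the oil and tease away as much mother liquor as possible. Perfluoropolyether is thinner and kinder to fragile crystals.
4. Make up glycerol or sucrose with the ammonium sulfate still at a final 2 to 2.1 M, plus everything else in the reservoir. Step through 5, 10, 15 and 20%, about 30 seconds each. Sucrose is often gentler and may need 25%.

To stop the salt, add a few microlitres of reservoir as soon as you open the well, or cover the drop with paraffin oil. Surround it with damp tissue, turn the microscope lamp down and reseal between crystals. Put out each cryo drop just before use, and keep the nitrogen close enough to plunge within a couple of seconds.

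Before risking crystals, freeze an empty loop of each solution. It should stay glass clear, and show no ice rings if you have a home source. Then watch one spare crystal in each for a minute to see which it tolerates.

For Thursday, send three or four crystals from each treatment that works, plus a couple frozen straight from the drop, since intact crystals don't always diffract best. Use loops that just fit, and record which pin had what.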